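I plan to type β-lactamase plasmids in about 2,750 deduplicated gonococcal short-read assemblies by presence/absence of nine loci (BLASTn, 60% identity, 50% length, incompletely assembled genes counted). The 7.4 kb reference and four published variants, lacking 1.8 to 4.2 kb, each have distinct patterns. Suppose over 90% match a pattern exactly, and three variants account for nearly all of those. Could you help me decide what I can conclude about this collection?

Gene-by-gene typing grew up on chromosomal loci, and relies on genes assembling well enough that a missing hit means a missing gene. Your plasmid contains repeats that can break short-read assemblies, so could fragmentation give the wrong variant? Repeats mainly disrupt the joins between segments, while the unique sequence of a small multicopy plasmid is usually well covered, and you count incomplete genes. A wrong assignment would require losing precisely the loci that distinguish two variants. Sporadic dropout would mostly produce unmatched patterns, and those total under 10%, so it is unlikely to explain your dominant types.

Presence/absence also cannot see insertions, duplications or point mutations. Rare forms such as Nîmes and New Zealand would group with their African and Asian parents, which limits resolution without changing the broad picture.

You can conclude that the known deletion types describe over 90% of these plasmids, and that three dominate your collection. Report their frequencies as gene-content types, without implying identical sequences, TEM alleles or worldwide prevalence. Leave the remainder untyped until read mapping distinguishes assembly gaps from new deletions. You don't need to close every plasmid to support that conclusion.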